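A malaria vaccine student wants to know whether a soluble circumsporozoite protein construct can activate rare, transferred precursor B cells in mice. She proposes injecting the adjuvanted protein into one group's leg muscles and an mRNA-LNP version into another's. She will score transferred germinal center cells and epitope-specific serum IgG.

**1. Would a silent protein group show that the construct is inactive?**

No. With about ten precursors per million B cells, the soluble HIV trimer ApexGT5 in Sigma adjuvant hardly primes mice intramuscularly, yet an equal dose works intraperitoneally. Intramuscular mRNA primes well in that system, so a good mRNA response cannot validate the route for protein.

**2. Does that finding apply to her antigen?**

It is established only for that Env model, so she needs to check. She should give one batch at one dose by both routes, at her intended precursor frequency, with adjuvant-only controls for each. Around day 13, she should measure specific IgG and transferred germinal center cells in spleen and draining nodes.

**3. How should she act on the outcome?**

Good intramuscular priming lets her keep routes matched. Two negatives call for checking the protein and transfer, then repeating near 100 precursors per million. If only intraperitoneal delivery succeeds, she should report the limitation in muscle and adopt the intraperitoneal route.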